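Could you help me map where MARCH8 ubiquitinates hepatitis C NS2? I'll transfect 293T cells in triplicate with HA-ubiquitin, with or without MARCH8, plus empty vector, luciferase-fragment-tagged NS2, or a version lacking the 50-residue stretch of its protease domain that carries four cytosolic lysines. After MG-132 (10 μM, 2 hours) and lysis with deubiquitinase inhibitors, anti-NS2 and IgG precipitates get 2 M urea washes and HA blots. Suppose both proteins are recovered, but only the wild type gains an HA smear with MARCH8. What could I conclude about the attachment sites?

I'm tempted to assign the smear to those four lysines, but what else does the deletion remove? Fifty residues is roughly 40% of the NS2 protease domain, which folds as an intertwined dimer. Losing that much will very probably disrupt its structure, and could alter localization, MARCH8 binding or the positioning of the remaining lysines. The smear could therefore vanish even if ubiquitin normally attaches elsewhere, including on the luciferase fragment. Recovering the mutant only tells me that it is expressed and retains its epitope.

I also wonder whose ubiquitin I'm seeing. Washing with 2 M urea removes loose partners, but tightly associated membrane proteins, including self-ubiquitinated MARCH8, could remain. That is a smaller concern, addressed by heating in SDS and diluting before precipitation.

I could conclude that this stretch is required for MARCH8-dependent ubiquitination in NS2 precipitates, but the attachment sites remain unmapped. I would change the four lysines to arginine in full-length NS2, singly and together, and check localization and MARCH8 binding. Losing the smear with binding intact, then restoring it by adding back a lysine, would support that site. Finding its diglycine remnant by mass spectrometry would give direct evidence.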